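Dear Mara,

A weakness can stay invisible until something puts weight on it. Colon cells on standard porous membranes form handsome sheets with their tops in air, then break down when oxygen is withdrawn and bacteria arrive. A collagen film on a larger-pored membrane keeps them whole, but the easy condition gives you no reason to prefer it. Now consider your proposal.

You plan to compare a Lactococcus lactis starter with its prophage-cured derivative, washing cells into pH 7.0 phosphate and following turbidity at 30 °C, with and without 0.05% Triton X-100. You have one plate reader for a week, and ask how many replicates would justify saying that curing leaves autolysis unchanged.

No number would, with those conditions. Your plain buffer is the sheet resting in air: so little happens that unequal strains can look equal. Detergent seems the obvious challenge, but here the comparison breaks down, since Triton can itself erase a strain difference, possibly by permeabilizing the membranes on which it depends. You could dismiss a real effect very precisely.

Spend the week crossing both buffers with 30 and 37 °C, one plate per temperature, and make detergent-free 37 °C a main comparison. That choice rests on one strain family, so keep all four conditions. Split at least three independent cultures per strain among them, read every 15 minutes, and repeat on another day. Use the variation between cultures in warm, plain buffer to decide whether you need more.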